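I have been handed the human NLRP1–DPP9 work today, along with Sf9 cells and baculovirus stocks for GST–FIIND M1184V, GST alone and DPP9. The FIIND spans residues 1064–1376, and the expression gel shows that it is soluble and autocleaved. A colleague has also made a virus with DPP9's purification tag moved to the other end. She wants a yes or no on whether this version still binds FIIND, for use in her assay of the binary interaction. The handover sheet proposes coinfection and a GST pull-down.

My first thought is to ask whether I need a separate source of UPA. That matters when the goal is the ternary complex, which contains a complete FIIND and an additional free UPA. Autocleaved FIIND stays assembled and releases too little, so people add SUMO–UPA. If they omit it, pull-down and gel filtration still look fine, yet the weak binary complex dissociates in SEC–MALS and leaves DPP9 dimer.

Here, though, the binary interaction is exactly what my colleague studies. It needs no free UPA, and a pull-down reports it. I can follow the handover sheet.

1. I will coinfect one culture with GST–FIIND and the retagged DPP9, and another with GST–FIIND and the original DPP9 as a positive control.
2. I will pair each DPP9 version with GST alone to reveal any sticking to the tag or resin.
3. I will harvest the cultures together, lyse equal amounts of cells in the same buffer, clarify the lysates, and save input samples.
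4. I will incubate each lysate with the same amount of glutathione resin in the cold.
5. I will keep the washes brief and identical, because the interaction exchanges quickly and its Kd is around 2–4 µM.
6. I will elute with glutathione and run inputs beside eluates on SDS–PAGE, checking that DPP9 expression and bait recovery are comparable.
7. I will answer yes if retagged DPP9 is clearly enriched with GST–FIIND over GST alone, and confirm that with a fresh infection.

Reports on these proteins are not uniform across labs, so the original DPP9 is my check that binding is detectable in our hands. If that control fails, I will troubleshoot before judging the new construct. If both versions come down specifically, I will tell her that the retagged protein binds FIIND and she can proceed.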